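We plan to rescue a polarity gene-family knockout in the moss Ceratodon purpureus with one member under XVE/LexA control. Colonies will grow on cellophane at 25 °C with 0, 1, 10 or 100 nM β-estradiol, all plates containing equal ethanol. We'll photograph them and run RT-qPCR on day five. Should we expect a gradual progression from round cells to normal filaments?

Solvent effects are the usual worry, but matched ethanol cannot explain differences between your plates. I would look instead at choosing widely spaced inputs before knowing where the response lies. Any stages that fit between two settings collapse into one jump, while anything beyond the highest goes unseen.

Your blind spots are below 1 nM and above 100 nM. You could get three identical treated plates and wrongly call the rescue all-or-none, or ineffective.

In Physcomitrium, graded XVE/LexA rescue can take place entirely below 1 nM, with a mere doubling separating developmental states. The reason is unknown, so for Ceratodon this is a suspicion to test. Use 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM. Add a 1 µM plate before declaring a plateau or failure, since some lines need that much. If it adds expression or rescue, titrate between 1 nM and 1 µM, then place twofold steps around the transitions.

Find the thresholds from cell shape and length. RT-qPCR may not distinguish low doses that look clearly different, and expression may level off below the wild-type total for the family, so report the order in which features return as the dose rises.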